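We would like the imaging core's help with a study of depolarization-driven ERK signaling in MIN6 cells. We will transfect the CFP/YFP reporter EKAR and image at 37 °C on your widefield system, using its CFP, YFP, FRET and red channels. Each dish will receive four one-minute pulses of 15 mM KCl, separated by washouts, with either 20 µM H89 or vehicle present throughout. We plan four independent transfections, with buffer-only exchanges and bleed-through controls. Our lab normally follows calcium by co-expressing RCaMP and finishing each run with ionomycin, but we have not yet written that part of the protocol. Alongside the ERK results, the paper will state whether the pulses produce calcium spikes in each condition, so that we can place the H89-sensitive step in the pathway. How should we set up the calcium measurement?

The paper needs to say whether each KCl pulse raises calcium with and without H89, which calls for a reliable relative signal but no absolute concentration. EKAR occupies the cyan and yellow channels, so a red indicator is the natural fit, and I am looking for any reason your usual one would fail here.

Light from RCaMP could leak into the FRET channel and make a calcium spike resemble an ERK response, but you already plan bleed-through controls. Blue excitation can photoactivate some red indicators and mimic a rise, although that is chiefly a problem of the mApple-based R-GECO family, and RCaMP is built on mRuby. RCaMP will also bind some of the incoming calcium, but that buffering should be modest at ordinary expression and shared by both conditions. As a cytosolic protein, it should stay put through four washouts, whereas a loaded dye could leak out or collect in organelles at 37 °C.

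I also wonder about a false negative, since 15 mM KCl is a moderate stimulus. That risk is greatest under H89, which could reduce calcium entry through PKA or other targets. Could you then tell a smaller spike from none? RCaMP responds best around a micromolar, far above resting calcium, so it might follow every vehicle pulse, brighten with ionomycin and still miss the rises that remain under the drug. Calling those cells silent could put the H89-sensitive step in the wrong place.

Set up two sets of dishes from each transfection day. Image EKAR with RCaMP in one, and the high-affinity sensor YC-Nano50 with RCaMP in the other, leaving EKAR out because both use CFP and YFP. Run identical pulses and buffer-only exchanges with H89 and with vehicle, and finish with ionomycin to check that YC-Nano50 has room to rise above its resting signal. Decide whether spikes occur in each condition from its pulse-locked ratio changes, stating that they were measured in parallel cells. Such a sensitive indicator can saturate during a pulse, so matching peaks would establish that spikes persist without showing that they are equally large.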